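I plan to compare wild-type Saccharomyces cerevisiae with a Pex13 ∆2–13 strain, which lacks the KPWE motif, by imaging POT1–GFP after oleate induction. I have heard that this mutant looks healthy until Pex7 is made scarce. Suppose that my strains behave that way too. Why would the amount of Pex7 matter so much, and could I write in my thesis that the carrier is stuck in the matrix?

Native Pex7 is plentiful enough to hide the defect. With about tenfold less, the mutant imports PTS2 cargo poorly while wild type copes.

The likely reason is that Pex7 enters but struggles to return, with spare and newly made copies making up the shortfall. Even at native expression, the mutant accumulates Pex7 in the membrane fraction, and this requires the receptor pair Pex18 and Pex21. In Pex13 hydrogels, free Pex7 needs the motif for efficient entry, but the receptor–cargo complex does not. Still, complexes could be stalling on their way in, so matrix trapping is unproven.

Put a tetracycline-responsive riboswitch just before the PEX7 start codon in both strains, and induce with 250 µM tetracycline. Image them at native and reduced Pex7, with RFP–FOX2 as the PTS1 control, and blot for matched depletion. Compare pelleted with total Pex7 at native expression, adding protease protection before assigning it to the matrix.

If only the mutant's PTS2 import fails, write that the motif is required when Pex7 is limiting, and present poor recycling as the likely explanation.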